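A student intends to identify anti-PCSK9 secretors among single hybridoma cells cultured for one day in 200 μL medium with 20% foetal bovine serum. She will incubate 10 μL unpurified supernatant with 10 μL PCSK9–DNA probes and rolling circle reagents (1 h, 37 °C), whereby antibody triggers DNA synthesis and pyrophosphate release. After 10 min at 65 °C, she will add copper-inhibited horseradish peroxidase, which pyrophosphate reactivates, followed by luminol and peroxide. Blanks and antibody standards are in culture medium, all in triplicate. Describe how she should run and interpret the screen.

Let's work backwards from the light. Peroxidase becomes active when something takes copper away from it, so we are really measuring copper binding, with pyrophosphate as the intended cause. Albumin, amino acids and the reaction's nucleotides can also bind copper, while serum phosphatases can destroy some pyrophosphate. A well with no antibody may therefore glow. However, our blanks and standards contain the same medium and reagents, so these effects are built into the calibration. They would defeat us only if they flattened the standard curve, which we would see directly.

Could a non-secreting cell make its well differ from the blank? One cell holds roughly a few femtomoles of ATP, which gives only tens of picomolar if all of it spills into 200 μL and yields pyrophosphate. Nor can one or two cells appreciably deplete the amino acids in a day. A non-secretor should therefore look like medium, as should a cell whose antibody doesn't bind the probes.

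Then we ask whether there is enough antibody. At a rough 10–50 pg per cell per day, we have 50–250 pg/mL, or around a picomolar. That is demanding, and it is why we need the amplification. Our standards must reach below this range, and weak secretors may be missed.

So we run the screen as planned, using the same batch of medium with 20% serum for blanks and standards, and keeping the interval between adding luminol and reading constant. We first confirm that the low standards separate from the blanks, then call wells positive when their triplicates consistently exceed a cutoff such as the blank mean plus three standard deviations. More light means more anti-PCSK9 antibody within the calibrated range. We expand those wells and confirm them by ELISA, while treating blank-level wells as having no detectable secretion and retesting them after further growth if we want the slower producers.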